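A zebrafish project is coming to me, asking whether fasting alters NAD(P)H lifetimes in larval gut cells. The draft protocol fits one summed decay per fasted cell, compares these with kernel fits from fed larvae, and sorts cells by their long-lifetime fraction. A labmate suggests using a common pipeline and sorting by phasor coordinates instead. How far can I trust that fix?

A fitted lifetime depends partly on how the photons were grouped. In healthy human retinal pigment epithelium, one decay per cell gives longer mean lifetimes than kernels do, even when both fits look good. A single cell's components also repeat poorly there. Following the draft, I could invent a fasting effect and then sort cells on noise.

A common pipeline removes the difference in method, though it won't tell me which method is more accurate, and bias could remain if fasting dims the cells. Phasors repeat very well in that epithelium, which makes them a promising choice for gut. Their strength is repeatability, and fitted values can still classify metabolic states better in cultured cells. With results mixed across laboratories, I need a test on our own larvae.

First, I'll fit a handful of recordings by both routes and set the gap beside the fasting effect we care about. I'll use our actual algorithm and exposures, since both can matter. A flat plot of lifetime against photon count won't excuse me from this.

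Second, I'll divide those recordings into alternating frames and see whether each cell's phasors and fitted values agree between the two sets.

Third, I'll process fed and fasted larvae alike, at similar counts. That means rejecting incomplete cells, shaving a pixel off each boundary and adding the raw histograms. Cells reaching 300 photons get a two-exponential maximum-likelihood fit.

Fourth, I'll take g as the average of cos(ωt) over each cell's photon arrival times, and s as the average of sin(ωt), with ω equal to 2π times the pulse rate. I'll calibrate with a reference dye and pool both groups, as even phasors shift a little with pooling.

I'll rewrite the protocol to sort by phasors and report components per image, restoring single-cell fractions only if they pass the split-frame test.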